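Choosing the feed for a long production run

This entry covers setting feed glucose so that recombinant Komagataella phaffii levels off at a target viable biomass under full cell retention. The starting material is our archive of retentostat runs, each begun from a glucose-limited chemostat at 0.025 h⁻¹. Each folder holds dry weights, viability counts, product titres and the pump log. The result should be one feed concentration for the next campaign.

1. Read each run's chemostat duration from the pump log, and group runs accordingly. Overstaying a 12-day chemostat by about a week can nearly double later maintenance and lower viability, so an archive average may describe none of your cultures.

2. Fit maintenance, mS, per run using qS = μ/YXS + mS + qP/YPS, where μ is growth rate and YXS and YPS are maximum biomass and product yields. Express uptake (qS) and production (qP) per viable biomass and allow for death, since dead cells accumulate.

3. Take mS from runs switched at about seven volume changes (280 hours), because the campaign will repeat that history.

4. Calculate feed glucose as CS = X × mS/D, for target viable biomass X and perfusion rate D. This assumes negligible production and death. If maintenance doubles, the same feed supports about half the target.

5. Write the earliest and latest switch times into the recipe, and inoculate later if equipment is delayed. Evidence on timing is narrow, so replicate runs at two durations before widening the window.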